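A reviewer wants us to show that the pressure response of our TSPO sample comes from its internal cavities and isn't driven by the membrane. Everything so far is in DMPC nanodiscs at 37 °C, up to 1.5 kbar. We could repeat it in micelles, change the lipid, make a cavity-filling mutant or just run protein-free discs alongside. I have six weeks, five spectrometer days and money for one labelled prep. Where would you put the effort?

I would spend the labelled prep on DOPC nanodiscs. At 37 °C, protein-free DMPC gels around 0.6 to 0.7 kbar, whereas DOPC stays fluid throughout your range. An embedded protein disrupts lipid packing and can delay gelation by roughly 0.6 kbar, so your membrane may be gelling near the top of your range, though TSPO's own shift needs measuring.

1. In weeks one and two, optimise DOPC assembly with unlabelled TSPO and the same scaffold. Spend one spectrometer day following lipid proton signals against pressure in DMPC and DOPC discs loaded with unlabelled TSPO, looking for a sigmoidal drop in acyl-chain intensity. Overlay your existing protein curves. Empty discs alone could put the transition too low and falsely clear the membrane.

2. In weeks three and four, make the labelled sample and use three days to repeat the series in 250 bar steps, with identical buffer and ligand and a return to ambient pressure.

3. Keep the last day and fortnight for repeats and analysis. If yield allows, use some of the same prep for a micelle series, although detergent can itself alter TSPO.

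If the nonlinear response persists in DOPC and clusters around cavities, you have excluded gelation and can call it consistent with cavity compression. If it disappears, the membrane was probably driving it and the claim needs revising.

A cavity-filling mutant is the more direct test, but it risks your only prep and would still be confounded in DMPC. I would choose it only if the response clearly occurs outside the lipid transition measured in loaded discs.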